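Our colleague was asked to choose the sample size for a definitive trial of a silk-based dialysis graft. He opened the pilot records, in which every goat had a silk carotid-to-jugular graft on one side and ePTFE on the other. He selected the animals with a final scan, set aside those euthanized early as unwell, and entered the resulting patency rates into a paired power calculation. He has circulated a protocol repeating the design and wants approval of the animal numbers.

The numbers should wait, because the design may have caused those early losses. Either material can narrow the jugular near the anastomosis. When both sides narrow, which can take only about four weeks, a goat may develop brain edema. Removing such animals discards failures and inflates patency.

He should first retrieve their clinical notes, scans and tissues, looking for brain edema and neointimal thickening in the outflow veins. This hazard rests on little evidence and is not seen consistently across labs, so his own material is the check. He should then recompute patency using all implanted grafts.

Most importantly, he should redesign the trial with one graft per goat and the other jugular preserved, randomize material and side, and calculate power for independent groups. If pairing is indispensable, he needs neurological humane endpoints, a small lead cohort followed beyond a month, and enrollment of n/(1 − p) for n completers, starting with a loss fraction of one third. Both veins need weekly imaging, and bilateral narrowing needs prompt veterinary attention to protect the brain.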